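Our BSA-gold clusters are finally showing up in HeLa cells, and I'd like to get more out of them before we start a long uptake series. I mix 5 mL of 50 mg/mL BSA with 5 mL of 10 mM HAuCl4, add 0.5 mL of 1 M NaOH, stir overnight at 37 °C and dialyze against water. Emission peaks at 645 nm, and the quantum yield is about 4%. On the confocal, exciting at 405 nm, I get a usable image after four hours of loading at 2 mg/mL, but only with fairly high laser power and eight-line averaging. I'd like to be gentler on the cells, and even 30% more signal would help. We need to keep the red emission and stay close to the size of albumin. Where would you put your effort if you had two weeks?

I'd put the effort into the microscope first. A 4% quantum yield is normal for this prep, and better light collection is likely to give you 30% without changing the particle whose uptake you want to study.

Spend the first week on these, in order:

- Open the pinhole to 1.5 or 2 Airy units. If you're at 1 now, this alone may meet your target, at the cost of a thicker optical section.
- Collect from about 590 to 780 nm, or as far as your system allows, because a standard red filter discards much of this broad band. Use your most red-sensitive detector.
- Replace averaging with a slower scan. The emission lifetime is around 1 to 2 µs, so a fast scan can move on before the light gets back through the pinhole. Try one or two passes at 8 to 16 µs per pixel, comparing at equal frame time.
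- Use your highest-NA objective, pixels of 200 to 300 nm and phenol red-free medium.
- Try 488 nm excitation. The clusters absorb less there, but cells tolerate it considerably better.

Judge each change by signal over unloaded cells at identical settings, using fresh fields, then turn the laser down until you match your present image quality.

In the second week, run a small synthesis screen against your current recipe, with 0.4, 0.5 and 0.65 mL NaOH for 12 and 24 hours. Include BSA that is at least 98% pure and not defatted, since purity and bound fatty acids both raise the yield in microwave preps and may at 37 °C too. Also try 98% defatted BSA with six equivalents of palmitic acid (62 µL of 15 mg/mL in ethanol per 40 mg BSA), added right after synthesis, against an ethanol-only control. Palmitate can stress cells and alter uptake, so check both before adopting it. Compare brightness at equal protein concentration after dialysis into PBS, and check any winner by size-exclusion chromatography or native PAGE. Then make one batch large enough for the whole series.

If you're still short, try loading in reduced serum, since serum albumin may compete for uptake, and keep that condition fixed throughout. Silver doping can also brighten the clusters, but I'd leave it until last because it can shift the emission and needs new toxicity controls.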